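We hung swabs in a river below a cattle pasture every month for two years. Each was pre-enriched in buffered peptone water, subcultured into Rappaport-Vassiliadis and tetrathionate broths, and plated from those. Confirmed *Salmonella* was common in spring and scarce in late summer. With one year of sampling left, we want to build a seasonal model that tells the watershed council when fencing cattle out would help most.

Regressing detections on month is tempting, but expected detection rate equals prevalence times recovery probability. Both broths can miss *Salmonella* still culturable in the pre-enrichment, sometimes for months, so falling recovery mimics falling prevalence.

Separating them requires bypassing the broths. Streak every remaining pre-enrichment directly onto XLT-4 too, incubate at 37°C, read at 24 and 48 hours, and confirm suspects. Then estimated prevalence = (broth positives + direct-only positives) / swabs.

Model that year separately, with and without direct-only positives. Evidence for these losses is limited, so see whether your summer dip survives before advising anyone.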